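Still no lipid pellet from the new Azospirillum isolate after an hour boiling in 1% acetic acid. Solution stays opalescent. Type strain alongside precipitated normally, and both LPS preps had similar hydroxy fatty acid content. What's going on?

My best bet is incomplete cleavage. An hour in 1% acetic acid can suit one strain yet be too mild for another of the same species, possibly because their cores differ, and uncleaved material stays opalescent. Alternatively, the lipid A has been released but remains finely dispersed. The similar hydroxy fatty acid content argues against a shortage of lipid A.

To tell these apart, run neutralized hydrolysate beside an equivalent amount of untreated LPS on a silver-stained gel.

- If the LPS bands persist, test a portion in 2% acetic acid at 100 °C and sample hourly for about 4 hours. Stop when they disappear, since prolonged heating degrades lipid A.
- If the bands are gone, add 2 mL each of chloroform and methanol per 1.8 mL of hydrolysate, mix and spin. Collect the lower phase, re-extract with fresh lower phase, and dry the pooled extracts under nitrogen. Spinning the hydrolysate at 100,000 × g for an hour or two is another option.

If cleavage remains poor, try 10 mM sodium acetate, pH 4.5, with 1% SDS for an hour at 100 °C, since the detergent disperses aggregates. Failing that, repeat the time course with acetic acid and SDS at 2% each, then 4%. Use the mildest treatment that works. Dry it, then wash out the SDS thoroughly with acidified ethanol.

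Keep the aqueous phase and interface until TLC confirms recovery. If MALDI follows, include positive mode, because Azospirillum lipid A can lack phosphate and give little negative-ion signal. Acid damage can mimic strain differences, so if you escalate, confirm the spectrum using a second hydrolysis method on an independent prep, and run the type strain under both standard and stronger conditions.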